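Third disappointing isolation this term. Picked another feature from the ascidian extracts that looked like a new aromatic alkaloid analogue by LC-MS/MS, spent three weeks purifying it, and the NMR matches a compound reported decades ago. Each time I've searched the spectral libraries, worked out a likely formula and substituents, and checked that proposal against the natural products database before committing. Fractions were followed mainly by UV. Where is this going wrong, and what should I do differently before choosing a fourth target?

The weak step is probably searching the database for your proposed structure. MS/MS rarely fixes ring systems or substituent positions, so a known compound can look new when you have drawn the wrong isomer. Spectral libraries won't catch this, because most older marine alkaloids have no deposited spectra.

Test that on your three failures. If the formula was right, see whether searching it alone retrieves the known compound. If it doesn't, your database has a coverage gap. If the formula was wrong, check adducts, in-source fragments and halogen patterns. If the purified compound doesn't match the original feature's mass and retention time, UV led you to a stronger absorbing neighbour.

For the fourth target, shortlist five to ten features and search each neutral formula in MarinLit and SciFinder or Reaxys, without restricting the organism. Treat each as known until you can exclude the reported natural isomers by UV, fragmentation or other evidence. Older papers usually give useful UV maxima.

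Then spend two or three days enriching the best candidates, following the exact ion by LC-MS, and run proton NMR and HSQC on the partly purified fractions. Commit only when the signals differ from published data in the same solvent and salt form. Meanwhile, add your three isolates to your library as anchors for molecular networking.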